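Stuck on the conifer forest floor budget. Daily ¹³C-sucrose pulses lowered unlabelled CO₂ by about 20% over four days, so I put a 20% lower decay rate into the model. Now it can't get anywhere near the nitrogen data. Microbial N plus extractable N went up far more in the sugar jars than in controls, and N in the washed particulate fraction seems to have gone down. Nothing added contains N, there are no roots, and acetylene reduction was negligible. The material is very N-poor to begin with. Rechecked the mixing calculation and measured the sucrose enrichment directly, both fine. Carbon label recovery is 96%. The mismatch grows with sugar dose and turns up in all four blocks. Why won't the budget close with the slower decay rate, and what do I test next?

Most likely, you have treated lower unlabelled CO₂ as slower decay, when it only shows that less native carbon was respired. Microbes fed sucrose can respire that instead while mining litter for N, leaving the native carbon in biomass or solution. Particulate breakdown could therefore be steady or faster, which fits the dose response. Your 96% recovery only accounts for the sucrose carbon.

Remove the 20% reduction, and fit depolymerisation separately from respiration, with N release tied to depolymerisation.

Next, repeat the dose series, measuring gross N mineralisation alongside CO₂, since uptake hides ammonium production. Give parallel jars, including controls, about 3 mg N/kg as 99 atom% ¹⁵NH₄Cl, and measure ammonium and its enrichment at 0, 4 and 24 hours, sooner if ammonium runs out. Faster mineralisation with lower native CO₂ supports mining, although microbial turnover can contribute.

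Harvest other jars at days 0, 2 and 4, then one and two weeks after pulses stop. Measure unlabelled carbon in CO₂, biomass, extracts and particulates, plus N in the last three. Protease and chitinase assays help, but ¹⁵N-labelled litter gives more direct evidence. Extra unlabelled carbon in biomass and solution that matches or exceeds the CO₂ deficit would argue against slower decay. Particulate N falling faster than carbon suggests selective mining. Add a sucrose plus ammonium treatment, which should suppress mining.

The main alternative is that sugar changes fumigation efficiency or how much microbial N washes off particles. Check uncorrected flushes, keep the washings and close total N. If the particulate loss is too small to resolve, rely on the labelled litter.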